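Cells lining a kidney chip can die while the injury marker in its outflow stays flat. That marker must be made and then shed, and some compounds possibly hinder shedding. You discover the damage by staining the dead cells directly.

Microbiologists meet something similar when a virus multiplies in bacteria but cannot spread through agar well enough to form visible plaques. Counting its progeny in broth exposes the missed host. Each signal depends on a further event.

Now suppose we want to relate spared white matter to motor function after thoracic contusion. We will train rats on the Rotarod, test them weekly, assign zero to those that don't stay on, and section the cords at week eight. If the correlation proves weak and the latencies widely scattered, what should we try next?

Ask what else must happen before function becomes a number. Wherever such a step can fail, real positives land among the negatives. Our version of shedding or spreading is the rat's decision to try. The evidence is limited, but a third to a half may refuse despite training. Well-preserved cords then get paired with zeros, and we might conclude that sparing hardly matters.

We have no stain for willingness, and deleting every zero would remove the worst-affected animals. So next time, record the attempt separately at the rod. Agree beforehand that it means forepaw grasping with effort, judged blind. Trying without managing scores zero. Refusing through two rested retries leaves a blank. Commit to calculating the correlation from attempted trials, and again with refusals as zeros, since refusal may itself reflect impairment. A stronger correlation isn't guaranteed, so report both.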